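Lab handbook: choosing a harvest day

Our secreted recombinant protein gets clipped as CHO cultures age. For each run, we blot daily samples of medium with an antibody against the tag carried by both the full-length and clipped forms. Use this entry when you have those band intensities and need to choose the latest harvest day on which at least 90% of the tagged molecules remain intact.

1. Run partly clipped, purified protein for both Coomassie staining and blotting, because identically tagged forms can give very different signals per molecule. Evidence for this is limited, so test each product.
2. Using equal loads within linear ranges, calculate each form's response as blot intensity × sequence mass ÷ stain intensity, since staining roughly tracks mass.
3. Spike this reference into denatured medium to verify the responses and confirm that 10% clipping would show. Otherwise, a clean lane is inconclusive.
4. Divide daily intensities by their respective responses before calculating percentages, because undercounting fragments would make you harvest too late.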